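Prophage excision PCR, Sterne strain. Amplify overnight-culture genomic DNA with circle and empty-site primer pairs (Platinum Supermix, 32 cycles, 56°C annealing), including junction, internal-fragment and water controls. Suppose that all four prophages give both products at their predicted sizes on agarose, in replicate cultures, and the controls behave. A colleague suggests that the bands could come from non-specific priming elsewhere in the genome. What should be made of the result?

The circle primers face outwards from the ends of the integrated prophage and converge only when those ends are joined. The empty-site primers flank tens of kilobases of prophage, too much to amplify under these conditions, and give a short product only once it has gone. The two assays therefore report complementary products of the same recombination event.

Mispriming is possible with abundant genomic DNA and 32 cycles, and a clean water control would not exclude it. However, an off-target product has no reason to match the size predicted for an excision junction. One band might do so by chance, but here eight different primer pairs would each have to yield a spurious product of the right size, within the resolution of the gel. That is not a credible explanation. Agreement between replicate cultures excludes a one-off mishap, the junction and internal-fragment controls confirm that the integrated prophages are present and amplifiable, and the water controls argue against reagent contamination.

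Finding integrated and excised forms together is expected when a minority of cells undergo excision. Endpoint PCR does not measure the size of that minority or show that phage particles are made.

The result should be recorded as evidence that all four prophages excise spontaneously in some cells of overnight Sterne cultures, forming circles and leaving rejoined, empty chromosomal sites.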